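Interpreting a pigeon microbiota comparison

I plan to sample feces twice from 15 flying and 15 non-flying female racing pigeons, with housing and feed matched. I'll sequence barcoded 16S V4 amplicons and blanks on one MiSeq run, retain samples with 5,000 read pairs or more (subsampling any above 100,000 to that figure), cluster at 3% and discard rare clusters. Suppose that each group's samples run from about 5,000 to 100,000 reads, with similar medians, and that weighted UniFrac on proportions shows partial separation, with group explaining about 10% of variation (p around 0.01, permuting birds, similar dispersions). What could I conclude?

My readout responds to the relative abundance of amplified lineages, so I ask what could separate the groups if their bacteria were alike. The twentyfold range in depth is one candidate. However, weighted UniFrac is driven by abundant lineages, and 5,000 reads measure a 10% taxon to roughly half a percentage point. With similar depths in both groups, that noise should not create separation.

Bird feces can also yield little bacterial DNA, letting reagent contaminants or feed chloroplast and mitochondrial sequences contribute. These would have to be both abundant and unequal between groups. Matched feed and a shared run make that less likely, and I can check the blanks and taxonomy directly.

With no group effect, I would expect group to explain roughly 2–3% of variation by chance, given 30 birds sampled twice. Permuting whole birds respects that pairing, and similar dispersions argue against unequal spread explaining the result.

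I could conclude that flying and non-flying females differ modestly in abundance-weighted fecal community composition, with group accounting for about 10% of variation and considerable overlap remaining. This is an association with flight status, and causation would depend on how birds were assigned. It does not establish changes in absolute bacterial numbers, rare taxa or function.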